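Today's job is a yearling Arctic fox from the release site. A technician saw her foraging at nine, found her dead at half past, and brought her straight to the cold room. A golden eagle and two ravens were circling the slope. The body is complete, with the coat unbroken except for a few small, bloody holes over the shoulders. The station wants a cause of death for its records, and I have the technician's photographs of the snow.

Wounds made in life bleed into the surrounding tissue because the heart is still pumping, whereas holes made after death generally show little or no such bleeding. That difference is what I use to separate killing from scavenging, and the shape of the wounds tells me what made them.

Is there any reason to distrust it today? It fails when eagles and corvids strip a fox and swallow the injured tissue. With remains like that, the diagnosis can hang on feathers that the fox bit off and kept in its mouth. But this body is complete. Whatever injuries she received are still in her, so a standard necropsy is the right tool.

First, I will weigh her, photograph her with a scale and do the usual external examination from nose to tail.

Second, I will swab the margins of the holes for DNA before my instruments contaminate them.

Third, I will skin her and match each hole in the hide to the tissue beneath, recording hemorrhage, depth and spacing. Deep punctures in a gripping pattern would indicate talons. Paired canine marks with crushing would indicate a mammal.

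Fourth, I will examine the skull and spine, open the chest and abdomen, and follow the wound tracks to see whether the damage explains death. I will note fat reserves and any disease as I go.

Fifth, I will compare my findings with the snow photographs, looking for wing marks, footprints and signs of a struggle.

If I find talon wounds with hemorrhage, I will enter eagle predation, whether or not the skull is damaged. If I find bites that bled, I will enter mammalian predation. If the holes prove superficial and there is no bleeding beneath them, I can take that at face value and pursue other causes, since no tissue is missing. I see no need to hold the report for anything beyond the routine work.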